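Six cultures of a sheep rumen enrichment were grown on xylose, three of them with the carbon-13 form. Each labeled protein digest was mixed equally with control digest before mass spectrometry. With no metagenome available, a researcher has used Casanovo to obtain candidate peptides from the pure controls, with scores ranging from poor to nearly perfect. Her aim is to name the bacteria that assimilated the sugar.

Question 1. Which candidates should enter her search database, and why not all of them?

She should begin with those scoring above 0.99, searched intact at a 1% false discovery rate. Weaker candidates include slightly scrambled versions of genuine peptides that weigh the same. Because they were derived from her spectra, they can defeat both the genuine sequence and the decoys, sending the xylose label to the wrong bacterium or to none.

Question 2. Could she search everything and discard doubtful hits later?

That would not be equivalent. The genuine peptide has already lost its spectrum, and discarding the winner does not hand it back. Only a search without the rival recovers it. Such recoveries explain why a smaller database can deliver more correct labeled peptides.

Question 3. How can she tell whether 0.99 suits her cultures?

Experience with this value is narrow, so she should rebuild and search at several thresholds, examining reassigned spectra. The best threshold gives the most labeled peptides that are present in at least two cultures and match reference proteins from likely rumen inhabitants.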